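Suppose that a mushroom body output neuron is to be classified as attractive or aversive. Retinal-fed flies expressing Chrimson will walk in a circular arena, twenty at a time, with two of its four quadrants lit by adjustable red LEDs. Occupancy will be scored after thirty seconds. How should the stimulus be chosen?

The task attaches a fixed label to something measured through a graded stimulus. One reading can supply that label only if the response keeps its direction as the stimulus grows, which a nonlinear system need not do.

Here the label is valence and the stimulus is red light. Activation effects in some output neurons change sign with intensity, and even control flies can shift from avoiding the light to approaching it. Neither the cause nor the prevalence is known. A single setting could thus mark a cell as aversive, attractive or inert, depending on the dial.

Since the brightest setting cannot stand for the rest, use 1, 5, 20 and 100 percent with constant pulse timing. At each, measure irradiance, confirm normal walking, and subtract the preference of equally illuminated genetic controls. Test the genotype-by-dose interaction and replicate effects in fresh flies. Report every difference with its confidence interval, stating valence together with the irradiance at which it holds.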